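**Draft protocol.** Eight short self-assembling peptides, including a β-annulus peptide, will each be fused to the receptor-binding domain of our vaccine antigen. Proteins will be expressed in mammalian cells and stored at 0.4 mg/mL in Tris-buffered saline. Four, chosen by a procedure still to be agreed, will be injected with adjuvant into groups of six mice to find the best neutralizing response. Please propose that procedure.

**Comments.** Half the candidates will go before their function is tested. Entry criteria drawn from conspicuous positives tend to exclude faint but real ones. In electrophysiology, demanding large, textbook currents would probably reject many valid recordings from tiny immune cells, whose signals are distorted by leak.

Here the tempting criterion is particle formation, and it could cost you your best immunogen. A β-annulus fusion can appear monomeric by dynamic and multi-angle light scattering yet clearly outperform unfused antigen, perhaps through weak association in tissue. How often this happens is unknown. I suggest these steps.

1. Reject only for poor purity, precipitation, inadequate yield or lost native binding.
2. Flow each fusion and unfused antigen over immobilized receptor at 200 nM for two minutes, and follow dissociation for fifteen, about six times. Slightly slower release favours a construct, but its absence excludes nothing.
3. Select four diverse peptides, including apparent monomers.
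4. Immunize alongside unfused antigen with identical domain boundaries, dose and adjuvant, and rank by neutralization.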